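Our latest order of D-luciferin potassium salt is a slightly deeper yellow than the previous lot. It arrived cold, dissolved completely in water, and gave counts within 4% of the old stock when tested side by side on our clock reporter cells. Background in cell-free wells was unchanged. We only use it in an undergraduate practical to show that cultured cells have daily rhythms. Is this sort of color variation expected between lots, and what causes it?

Yes, that much variation is normal, and your new lot is fine to use. D-luciferin potassium salt ranges from off-white to yellow, and a 4% difference in counts is within ordinary pipetting and well-to-well scatter.

The shade usually differs for one of three reasons:

1. Crystal size and residual moisture vary with precipitation and drying. Coarser or denser powder scatters less light and looks deeper in color.
2. Small differences in pH during salt preparation matter, because luciferin is more strongly yellow when its phenol group is deprotonated.
3. Traces of synthesis byproducts or oxidation products can tint the powder at levels too low to affect the assay.

You can't tell these apart by eye, but there is no need to, since your side-by-side comparison already tested what matters.

Store the powder dry and dark at −20 °C, and let the vial reach room temperature before opening so that moisture doesn't condense inside. For the practical, make a 100 mM stock in water (about 32 mg/mL), filter sterilize it, and freeze single-use aliquots protected from light. A final concentration of 0.1 to 0.2 mM suits most clock reporter lines. I would only retest if the powder turned brown or sticky, or stopped dissolving cleanly.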